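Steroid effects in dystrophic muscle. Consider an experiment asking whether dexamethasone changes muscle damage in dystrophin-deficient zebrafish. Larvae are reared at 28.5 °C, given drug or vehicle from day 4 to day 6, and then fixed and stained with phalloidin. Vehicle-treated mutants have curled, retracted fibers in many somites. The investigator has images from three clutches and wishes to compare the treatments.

Direct fixation can mislead when weakened fibers remain attached in sedentary larvae, as in steroid-treated wild types. Those animals need about an hour awake at 39 °C to reveal their fragility. Here, however, the vehicle-treated mutants already show detachment under ordinary rearing, so heating is unnecessary and could obscure differences by adding damage.

The existing images should be scored as usual. Count detached fibers per larva while blinded, assign severity classes, and compare treatments by chi-square test, using an exact test for sparse counts. The outcome describes spontaneous damage.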